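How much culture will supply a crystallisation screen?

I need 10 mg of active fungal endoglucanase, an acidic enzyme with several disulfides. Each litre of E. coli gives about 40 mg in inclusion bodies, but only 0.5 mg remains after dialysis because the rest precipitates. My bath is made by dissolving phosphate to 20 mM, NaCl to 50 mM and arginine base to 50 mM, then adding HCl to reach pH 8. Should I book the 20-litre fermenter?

Hold off on booking. Twenty litres is the bare minimum at your present recovery, but the HCl may be depressing that recovery. Before you acidify it, a bath like yours sits near pH 10–10.5, which can be part of how arginine base keeps a refolding protein soluble.

Find out with a few milligrams. Adjust only the phosphate and NaCl to 8.0, follow with 8.71 g/L arginine base, and accept the resulting pH. Alongside this bath, run portions titrated to 9 and 8. Dilute the denaturant gradually, keep protein at 0.5 mg/mL or less, and dialyse separately in the cold overnight, with a second bath for 6–12 hours.

Assay everything at one pH and choose by total enzyme units. Improvement is uncertain, since the idea comes from a single protein and alkali can cause deamidation or disulfide damage. Verify that the best sample survives exchange into your crystallisation buffer.

Then calculate litres needed as 10 mg divided by the product of 40 mg/L and the fraction recovered active after that exchange, allowing extra for purification losses.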